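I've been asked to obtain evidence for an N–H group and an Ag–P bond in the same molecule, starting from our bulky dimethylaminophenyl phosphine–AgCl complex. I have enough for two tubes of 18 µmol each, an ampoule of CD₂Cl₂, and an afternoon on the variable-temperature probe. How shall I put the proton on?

Whatever I add will also deliver an anion to a metal that swaps ligands easily. With an insoluble salt just one dissociation away, that anion could determine whether the complex lasts at all.

My habit would be triflic acid, but triflate won't keep silver dissolved. Even cold, I'd get AgCl and phosphonium salt, wasting half my material. HBF₄ is untried and probably no better.

So I actually want a coordinating anion. HCl is known to work here, seemingly because silver accepts a second chloride and remains bound in an ammonium/P–AgCl₂⁻ zwitterion. After reference spectra, I'll add 4.5 µL of 4 M HCl in dioxane over dry ice, then look for the N–H around 10 ppm at −70 °C. For the Ag–P evidence I need a ³¹P doublet with protons decoupled, which may take −60 or −50 °C to resolve. I'll stop at −50 °C, since decomposition starts just above it.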